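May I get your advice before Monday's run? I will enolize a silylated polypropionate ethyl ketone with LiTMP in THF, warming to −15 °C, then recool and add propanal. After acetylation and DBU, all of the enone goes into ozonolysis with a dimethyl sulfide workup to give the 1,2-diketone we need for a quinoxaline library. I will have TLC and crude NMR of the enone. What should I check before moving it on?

Confirm that the acetate has been fully eliminated, since only the enone can give your diketone. Warming this kind of LiTMP enolate above −30 °C does lead to appreciable Z enone, and you would stop at −50 °C if you needed the E alkene. However, your next step cleaves that bond, and both geometries give the same diketone and propanal. You therefore need neither an E/Z measurement nor a temperature comparison. Keep your enolization as planned, collect both isomers together during purification, and proceed to ozonolysis.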